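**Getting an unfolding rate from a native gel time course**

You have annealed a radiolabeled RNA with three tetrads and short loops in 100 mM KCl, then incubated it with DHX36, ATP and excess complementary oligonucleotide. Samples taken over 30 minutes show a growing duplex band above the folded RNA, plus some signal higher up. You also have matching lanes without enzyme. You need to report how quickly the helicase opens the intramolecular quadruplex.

**Likely problem:** The upper signal may be intermolecular quadruplex. Its dismantling can supply all the duplex while the intramolecular form stays folded. Fitting duplex growth then gives the wrong species' rate, even after control subtraction.

**Remedy:**

1. Identify bands against folded RNA, a duplex marker and lithium-annealed RNA, where intermolecular material should diminish. An upper band present without protein is not an enzyme complex.
2. Divide each band by the total RNA signal in its lane, including time zero and controls. Plot the intramolecular (m), duplex (d) and intermolecular (h) fractions.
3. Calculate unfolding as 1 − m(t)/m(0), and check whether losses in m or h supply the gain in d.
4. If m falls beyond the enzyme-free control across replicates, fit m(t) = c + A·exp(−kt). Report k as an apparent rate alongside m(0). Treat h separately.

**If m stays flat:** Report no detectable intramolecular unfolding, and verify activity on a two-tetrad substrate. Evidence for such selectivity is narrow, so inspect each pairing of enzyme and RNA.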